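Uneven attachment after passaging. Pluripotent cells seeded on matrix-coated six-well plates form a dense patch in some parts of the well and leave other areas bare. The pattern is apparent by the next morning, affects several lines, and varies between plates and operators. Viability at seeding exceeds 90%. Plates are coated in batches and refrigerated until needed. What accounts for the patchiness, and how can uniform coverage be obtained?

The likeliest cause is an uneven coating, usually because the matrix never covered the whole well or partly dried in the refrigerator. Poor distribution of cells at seeding comes next. High viability and the involvement of several lines make the cells themselves an unlikely cause.

To distinguish the two, have one operator seed the same suspension into stored and freshly coated plates, then look after about 20 minutes and again the next morning. Cells that settle evenly but leave sharply edged gaps only on stored plates indicate a coating fault. Crowding that is visible early on both indicates handling.

For coating, thaw Matrigel or Geltrex on ice and dilute it in cold medium, since warming causes uneven gelling. Add 1 ml per well, or 1.5 to 2 ml for storage, tilt to wet the whole surface and leave for an hour at room temperature or 37°C. Store plates sealed, dated and level, away from the refrigerator's back wall, and use them within a week. Discard wells with dry areas. Warm plates before use and aspirate only one or two wells at a time, adding medium immediately, because exposed matrix dries quickly in the hood. Keep tips off the growth surface.

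For seeding, prepare one suspension at the final density, remix it between plates and dispense 2 ml per well. Aim for evenly sized small clumps, or use single cells with 10 µM Y-27632. On the incubator shelf, slide the plate back and forth, then side to side, and leave it undisturbed overnight. Avoid swirling.

The pattern is a useful clue. A central pile suggests swirling, a bare centre suggests drying or too little volume, a crescent suggests a tilted shelf, and concentric rings suggest vibration. Marking each plate's orientation in both the refrigerator and incubator reveals which shelf is responsible. If fresh plates remain patchy, try another matrix lot and confirm that the plastic is the type specified for that coating.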